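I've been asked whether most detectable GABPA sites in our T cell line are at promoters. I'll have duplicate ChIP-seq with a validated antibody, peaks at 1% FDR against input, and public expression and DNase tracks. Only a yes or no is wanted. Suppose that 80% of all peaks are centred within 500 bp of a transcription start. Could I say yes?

I'd be trusting every significant call, and significance isn't a validation rate. With factors that occupy open chromatin, a sizeable minority of peaks can turn up in closed regions and mostly fail qPCR, for no known reason. If I were listing enhancers, I'd keep only those overlapping DNase-sensitive sites.

My list may well contain such peaks, but could they change the answer? They are overwhelmingly distal, so they pull the promoter share down. Out of every 100 peaks I'd have 80 at promoters and 20 elsewhere. Removing the doubtful ones would probably cost a couple of the 80 and a much larger fraction of the 20. To lose the majority, I'd have to lose at least 60 promoter peaks.

So I could say yes. I'll classify the full list by distance and report that most detected sites are at promoters.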